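“The whole extracellular region must be the safest thing to clone” is a mistaken reading of a receptor's annotation. On yeast, a retained signal peptide or hydrophobic end can depress surface display and recognition by fold-sensitive antibodies, probably by causing aggregation. The trimmed protein does better.

Likewise, a protein missing part of a region may be dead, while one missing all of it regains some function. The leftover portion possibly inhibits its neighbors, even though protein abundance looks normal. In neither case does keeping more sequence preserve more activity.

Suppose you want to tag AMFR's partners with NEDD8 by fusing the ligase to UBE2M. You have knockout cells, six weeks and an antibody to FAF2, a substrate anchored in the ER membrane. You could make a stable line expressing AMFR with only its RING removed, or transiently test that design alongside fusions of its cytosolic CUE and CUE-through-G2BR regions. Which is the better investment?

The first route treats completeness as a guarantee, yet retained sequence can conceal what a smaller piece can do.

| Case | Suspect material | Misleading conclusion |
|---|---|---|
| Yeast display | Hydrophobic end | The domain cannot be displayed |
| Deletion mapping | Partial region | The region is essential |
| AMFR fusion | Membrane region and other extra sequence | AMFR cannot support labeling |

These cases share a pattern, with no proven common mechanism. It is a particular fact about AMFR that the RING deletion is expressed but almost inactive, while both short fusions label FAF2 despite lacking an anchor.

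Take the second route. Express all three with tagged NEDD8, and include unfused AMFR. Confirm expression, then judge each by total NEDD8 conjugates and FAF2 modification. Carry two active constructs into mass spectrometry if possible, since boundaries can change the yield considerably.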